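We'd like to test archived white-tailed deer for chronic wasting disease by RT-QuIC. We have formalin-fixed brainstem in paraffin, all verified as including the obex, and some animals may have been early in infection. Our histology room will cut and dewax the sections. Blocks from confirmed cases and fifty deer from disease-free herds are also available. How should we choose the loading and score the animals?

The usual concern is having the wrong level of brainstem, but your verified obex blocks take care of that.

I would think harder about the pull towards loading heavily to catch faint positives. In an assay that multiplies tiny beginnings, more reactions need not mean more detection, since contamination and spontaneous starts get multiplied too.

Dewaxed human brain still amplifies at tissue dilutions of 10⁻² to 10⁻³, but some laboratories see unexplained reactions in negatives there. Fixed deer brainstem also gives occasional spontaneous reactions, so I suspect a similar overlap, although only your own titration can show it. A healthy deer with a stray reaction, or with prions from the previous block on its sections, would look just like the early infection you hope to find.

Ask histology to shave off each block's surface with an unused blade and then change blades again for the sample. Run known positives, including weak ones, and all fifty identically processed negatives from 10⁻² to 10⁻⁸. If a negative reacts, have it cleanly recut before you retreat to a higher dilution. Carry-over can survive a simple repeat, and diluting to hide it could cost you weak cases.

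Then score every animal at the one dilution that best divides the groups. The human starting point is 10⁻⁴ tissue, or 1:1,000 of a 10% homogenate, but early infection in deer may need more material. Adopt a heavier loading only if your negatives permit it, and confirm the choice on separate deer of known status.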